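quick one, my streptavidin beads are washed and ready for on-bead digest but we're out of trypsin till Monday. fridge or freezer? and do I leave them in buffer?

Freezer, with the buffer removed. Assuming these are for routine MS, rinse into detergent-free 50 mM ammonium bicarbonate, take off the liquid, and freeze the damp beads in a low-bind tube at -80 °C (-20 °C is fine for a weekend). Freezing can damage or clump beads, but that matters little for a digest. On Monday, add fresh buffer and digest in the same tube.

If you need the beads intact, for example to elute biotinylated peptides afterward, keep them covered in buffer at 4 °C instead. Either way, treat samples and controls alike.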